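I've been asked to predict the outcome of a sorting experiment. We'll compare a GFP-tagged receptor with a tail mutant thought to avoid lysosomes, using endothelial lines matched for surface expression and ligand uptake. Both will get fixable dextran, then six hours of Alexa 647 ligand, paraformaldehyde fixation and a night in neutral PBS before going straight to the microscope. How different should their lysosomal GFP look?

My colleagues will ask whether the mutant gets into cells normally, but the lines are already matched for uptake. What catches my eye is that we set the conditions outside a container and take the measurement inside. Supplying something isn't delivering it, and when a boundary intervenes, the lack of response gets blamed on biology. I remember that feeding Vibrio natriegens the cell wall component diaminopimelate doesn't let people recover mutants unable to make it, possibly because the cells can't import it.

We're supplying neutral buffer, and the boundary is the lysosome's membrane. If the lumen stays acidic, GFP there will be mostly dark while the ligand shines. Even a tag on the cytosolic tail can meet acid after sorting into intraluminal vesicles. So both lines may show ligand-filled lysosomes with little green, and we'd wrongly decide that both receptors recycle and the tail doesn't matter.

I can't count on fixation and overnight PBS to make lysosomal GFP visible, even though nobody has established that acid is what hides it. I'll split each line's fixed dishes and give half 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. Then I'll measure dextran-positive compartments at unchanged settings, alongside no-ligand controls. If the sorting idea is right and the tag survives, opening the cells should reveal more GFP for the normal receptor than for the mutant.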